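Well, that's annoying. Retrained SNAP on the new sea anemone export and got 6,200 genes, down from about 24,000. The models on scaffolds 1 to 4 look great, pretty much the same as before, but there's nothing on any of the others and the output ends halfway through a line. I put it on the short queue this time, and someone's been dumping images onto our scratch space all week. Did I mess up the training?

Your training is almost certainly fine. Good models on four scaffolds followed by half a line mean the output was cut off. Either the job hit the short queue's time limit, which is my first bet, or scratch filled up.

The job record and stderr should tell you which. On Slurm, run sacct -j JOBID --format=JobID,State,Elapsed,Timelimit,ExitCode and look for TIMEOUT. That will also reveal a memory kill, in which case just request more. "No space left on device" or "Disk quota exceeded" points to scratch, though a failed write can be silent. Check df -h and your quota, remembering that space may have been freed since.

Rerun the prediction with the same HMM on the longer queue, writing somewhere with room. You got about a quarter of the genes, so allow five or six times the elapsed time. If you're stuck with the short queue, split the assembly into 10 to 20 similarly sized batches of whole scaffolds and submit a job array. SNAP treats each sequence independently, so the results will be the same.

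Discard the truncated file so nothing downstream picks it up, and check that the new output reaches the last scaffold before comparing the total with 24,000.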